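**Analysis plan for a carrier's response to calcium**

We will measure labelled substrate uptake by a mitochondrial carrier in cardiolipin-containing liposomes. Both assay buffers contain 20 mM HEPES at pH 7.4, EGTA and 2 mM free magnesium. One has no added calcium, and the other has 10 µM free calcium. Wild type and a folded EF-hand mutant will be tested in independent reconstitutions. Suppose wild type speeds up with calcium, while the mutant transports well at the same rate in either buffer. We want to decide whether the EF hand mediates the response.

Most people would first compare rates with and without calcium and ask whether the mutation removes the difference. That is the right analysis here.

Such a comparison can mislead when calcium is the only divalent cation. For human citrin in anionic liposomes and salt-free buffer, chelation can abolish uptake, and calcium can restore it without any sensor. Our two buffers already hold 2 mM free magnesium, so adding 10 µM calcium barely changes the divalent total. The mutant also supplies an active comparison protein. We will therefore use the buffers as planned.

1. We will subtract the signal from protein-free liposomes in the corresponding buffer at each time point.
2. We will estimate initial rates from the early, approximately linear part of each time course and normalize them to the amount of reconstituted protein.
3. We will average technical replicates within each reconstitution, treating independent reconstitutions as the units of analysis.
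4. For each protein and reconstitution, we will divide the rate with calcium by the rate without it. Both rates will come from one liposome batch, so differences in incorporation between batches will not drive the ratio.
5. We will summarize the log ratios with means and confidence intervals, and test the difference between wild type and mutant directly. A significant result for one and a nonsignificant result for the other would not be enough.
6. We will show absolute rates beside the ratios, so that readers can see that the mutant transports well above background and that its flat response is meaningful.

If the estimates bear out the supposed pattern, with stimulation of wild type by micromolar calcium and loss of that stimulation in the active mutant, we will conclude that calcium regulates this carrier through its EF hand.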